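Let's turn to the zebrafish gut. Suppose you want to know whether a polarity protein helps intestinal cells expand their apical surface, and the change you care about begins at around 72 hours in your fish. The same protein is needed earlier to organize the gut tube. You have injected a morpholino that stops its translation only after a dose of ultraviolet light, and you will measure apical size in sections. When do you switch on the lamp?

Try about 50 hours, a full 22 hours ahead. If you said 70, remember that closing the tap doesn't empty the bath. The old protein keeps working until it decays, and you may wrongly declare it unnecessary. For polarity proteins in photoreceptors, you irradiate around 30 hours to affect differentiation at 52, because ten hours' notice barely registers.

We can't assume the gut keeps the same clock. So try times on either side, keep the latest that gives a solid effect with an intact tube, and stain at 72 hours to check depletion.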